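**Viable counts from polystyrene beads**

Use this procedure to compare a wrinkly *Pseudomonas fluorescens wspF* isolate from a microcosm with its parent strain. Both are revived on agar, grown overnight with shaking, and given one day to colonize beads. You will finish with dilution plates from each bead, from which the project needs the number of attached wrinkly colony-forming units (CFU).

Most people would count everything on the mutant's plates and call it wrinkly. However, plan for a fifth to two fifths to be smooth, probably through suppressor mutations. That range has limited support, so establish your own.

1. Start three or more cultures from separate wrinkly colonies, since each may change differently. Avoid additional passages, which give variants longer to spread.
2. Disperse and plate each inoculum, scoring both forms. It may already be mixed after one night.
3. Dilute 1:100 and shake with beads for 24 hours at 28°C, keeping conditions equal between strains.
4. Vortex a bead, check for clumps, and plate. An intact wrinkly clump gives only one colony.
5. Count smooth and wrinkly colonies separately beside equally old parental colonies. This step matters most, because attachment does not purify the population.
6. Convert each count using CFU per bead = colonies × dilution factor × recovery volume / plated volume.
7. Record total CFU, wrinkly CFU, and the smooth share of both inoculum and harvest, which shows when smooth cells accumulated.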